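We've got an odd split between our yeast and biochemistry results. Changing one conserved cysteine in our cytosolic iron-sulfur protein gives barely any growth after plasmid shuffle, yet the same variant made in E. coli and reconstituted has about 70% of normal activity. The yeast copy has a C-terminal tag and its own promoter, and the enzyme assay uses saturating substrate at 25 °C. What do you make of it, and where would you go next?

Most likely the variant struggles to acquire or keep its cluster in cells, a defect that chemical reconstitution bypasses. Excess iron and sulfide can sometimes fill a site missing one cysteine, so yours could still be a ligand. The tag could also compound the mutation, particularly as some cytosolic iron-sulfur proteins use their C terminus to recruit the assembly machinery.

First, repeat the shuffle with untagged wild type and variant at 25 and 30 °C, and blot the tagged strains before counterselection. Rescue without the tag implicates the tag, while low protein or rescue by cooling suggests instability. Meanwhile, compare A410/A280 for both bacterial preps before reconstitution, matching air exposure. A lower ratio in the variant suggests weak cluster binding.

If tag and protein level don't explain it, compare cluster loading in yeast by iron-55 labeling and immunoprecipitation, keeping the untagged covering copy present. An easier, indirect test is to follow cluster loss from both purified proteins in air. Also assay at 30 °C with substrate below Km, since saturation can hide weak binding.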